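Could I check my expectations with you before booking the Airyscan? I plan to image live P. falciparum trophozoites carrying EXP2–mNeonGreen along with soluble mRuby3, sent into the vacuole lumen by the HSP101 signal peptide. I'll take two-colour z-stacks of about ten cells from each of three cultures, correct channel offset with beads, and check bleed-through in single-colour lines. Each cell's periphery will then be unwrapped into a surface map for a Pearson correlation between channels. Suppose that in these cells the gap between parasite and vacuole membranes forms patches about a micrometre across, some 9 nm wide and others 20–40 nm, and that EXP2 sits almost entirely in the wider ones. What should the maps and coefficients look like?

The first thing I notice is that both gap widths are far below Airyscan resolution, so you'll see width as brightness. A freely diffusing reporter gives a signal proportional to the lumen volume behind each patch of membrane.

Would mRuby3 get into the narrow regions too, and spoil the contrast? It's a barrel of roughly 3 by 4 nm, so it probably can enter a 9 nm gap. But at equal concentration, a 20–40 nm gap holds about two to four times as much per unit area, and any exclusion from the tight regions would increase that difference. To erase the pattern, it would have to concentrate severalfold in the narrow gaps, and a soluble protein with its signal peptide cleaved has no obvious reason to do so. Some may appear inside the parasite, particularly in the digestive vacuole, but that lies mostly away from the periphery you're mapping.

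So I'd expect matching patches in the two maps, comfortably resolved at a micrometre across. EXP2 should look more contrasty, with nearly dark regions between its domains, while mRuby3 should be bright in the same domains and dimmer but still present between them. Pearson's coefficient is insensitive to that uniform baseline, so it should be clearly positive in most cells. My rough guess is 0.5–0.8, with noise and varying width within the wide patches keeping it below one. Go ahead and book the microscope.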